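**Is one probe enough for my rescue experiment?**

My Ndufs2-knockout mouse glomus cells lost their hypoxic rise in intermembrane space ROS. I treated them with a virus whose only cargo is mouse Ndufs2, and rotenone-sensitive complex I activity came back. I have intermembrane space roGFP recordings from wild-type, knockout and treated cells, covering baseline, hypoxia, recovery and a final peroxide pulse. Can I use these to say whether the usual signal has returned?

**Best answer:** Yes. That readout can mislead when a different enzyme, such as matrix-facing yeast NDI1, takes over from complex I and changes where ROS arises. You put back the missing mouse subunit, so your cells are using native complex I again.

For each cell, calculate background-subtracted F400/F484 and subtract baseline from the value just before reoxygenation. Check recovery and the peroxide response, then compare groups. If treated cells show a reversible rise like wild type, while knockouts change little, report that the signal is restored.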